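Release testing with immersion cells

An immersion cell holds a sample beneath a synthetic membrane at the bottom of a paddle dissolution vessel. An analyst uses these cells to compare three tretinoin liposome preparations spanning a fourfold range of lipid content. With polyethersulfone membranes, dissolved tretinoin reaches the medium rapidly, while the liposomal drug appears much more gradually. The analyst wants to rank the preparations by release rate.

Membranes that transmit free drug equally well can rank liposomes differently, because vesicles may associate with them. A large lead for the solution can thus be an artifact and cannot qualify the membrane.

Test every preparation, particularly the richest in lipid, on at least two materials of matching pore size. Determine rates, lags and drug extractable from the spent membranes. If between-membrane rate ratios depend on composition beyond replicate variation, at least one material interferes. Discard any combining slower transfer, longer delay and greater retention, and check the medium for escaped lipid before ranking.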